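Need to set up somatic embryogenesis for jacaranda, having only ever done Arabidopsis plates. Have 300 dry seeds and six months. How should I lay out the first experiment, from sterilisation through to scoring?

I'd run a small screen of 2,4-D and BA-rich media on seedling cotyledons and hypocotyls, with a shoot regeneration treatment as insurance. Mature seed of trees is often reluctant, so treat these doses as starting points and embryogenic callus as a good six month result.

1. Test 30 seeds for sterilisation and germination. Trim the wings, wash in detergent, then give one minute in 70% ethanol, 15 minutes in 1% sodium hypochlorite with a drop of Tween, and three sterile rinses. Try 20 to 25 minutes if contamination is heavy.

2. Sow 120 more in tubes of half strength MS at 25°C, reserving 150 for round two. Skip the cold stratification and allow two to three weeks.

3. Prepare MS with 3% sucrose and 8 g/L agar at pH 5.8. Use 2,4-D at 0.5, 2 or 4 mg/L, each with and without 0.5 mg/L BA. Add a hormone-free control and a shoot medium with 2 mg/L BA and 0.1 mg/L NAA. Also try 1.5 mg/L BA with 0.2 mg/L NAA. In the related Catalpa bungei, this gives green callus that can later turn embryogenic, while 2,4-D with little BA can give brown, dying tissue. Jacaranda may differ, so run both.

4. Cut 5 mm pieces as the cotyledons open. Four plates per medium per explant type, with five pieces each, makes 72 plates. Spread each seedling across treatments and record its identity, since each is a different genotype.

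5. Incubate at 25°C in darkness, with the shoot treatment under a 16 hour day. Transfer every three weeks, or sooner if the medium browns.

6. At six weeks, move half of each 2,4-D callus to hormone-free medium in dim light, since embryos usually develop once auxin is withdrawn. Give green, compact callus a passage in the light on DKW medium with 2 mg/L BA, 1 mg/L zeatin and 0.1 mg/L NAA, then return it to MS with 1.5, 0.2 and 0.1 mg/L respectively.

7. Score at three, six, nine and twelve weeks for contamination, browning, callus type and embryos, treating the plate as the replicate. Keep opaque, cream, granular tissue and green, compact tissue even if watery callus grows faster. True embryos have both poles and detach easily, and should go onto half strength MS in the light.

Start round two by month four using the best two media. If none looks promising, try embryos excised from soaked seed or, better, immature embryos from green pods.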